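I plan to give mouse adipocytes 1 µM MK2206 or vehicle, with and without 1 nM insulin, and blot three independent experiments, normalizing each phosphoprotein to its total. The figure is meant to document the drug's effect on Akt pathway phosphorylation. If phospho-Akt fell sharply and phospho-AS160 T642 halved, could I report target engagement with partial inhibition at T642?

Best answer: Leftover signal misleads when it stands in for a later outcome with further requirements, much as an intact reading frame can be mistaken for a working bacterial enzyme. With MK2206, Glut4 translocation can vanish while T642 phosphorylation persists, so chasing a blank band can overdose cells. Reports vary, which is why anyone claiming a translocation block should check it directly and rescue it with resistant Akt2-W80A.

Your claim, however, is about phosphorylation, and that is what you will measure. No later step separates the evidence from the conclusion. So yes, run the blots as planned, and with that result report that the drug engaged Akt and partly reduced T642 phosphorylation.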